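A protein chemist would naturally assume that a tissue slice darkened with stain is finished as a sample, since the staining reagents cover the biotin tags needed to retrieve its proteins. Yet slices stained with Deep Space Black yield profiles resembling those of unstained ones, probably because extraction in hot detergent frees the tags.

A sequencing specialist might similarly shun alkali, which unzips the double-stranded DNA that a common preparation requires. But tuberculosis DNA extracted with the alkaline kit GenoLyse can sequence well after purification, for reasons still unclear. The chemistry differs, but both experts would be reasoning their way out of a measurement that works.

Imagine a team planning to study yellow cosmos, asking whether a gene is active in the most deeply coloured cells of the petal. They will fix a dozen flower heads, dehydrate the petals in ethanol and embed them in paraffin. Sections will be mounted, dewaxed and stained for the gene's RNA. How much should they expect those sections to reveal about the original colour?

Any answer involves guessing what a treatment leaves behind, and such guesses run low when even a residue would serve. Ethanol looks as threatening to soluble pigment as stain does to the tag, or alkali to DNA. A team that answers "nothing" will settle for comparing sections with whole flowers, and may sacrifice the cellular detail it wants.

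Experience with snapdragon suggests a more hopeful forecast. Its soluble yellow and magenta pigments can still mark out their territories in paraffin. There is a deadline, though, which the other two cases lack: the colours disappear during dewaxing and RNA detection.

That evidence is qualitative, and cosmos may differ. The team should prepare a trial petal without tracking dye and compare its wax sections with fresh tissue. If the colour has stayed put, they should photograph each section before the paraffin comes off, using one exposure and white balance throughout. After staining, they can revisit those fields and use distinctive cells to align colour with expression.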